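Dear colleague,

It is easy to conclude that a procedure for making people feel detached has failed when they score much like controls watching a nature film. But solitary viewing in a dim room brings on some detachment itself, perhaps through immersion. You see this only by measuring the controls' own change.

A disinfection experiment can mislead similarly. Roughened plastic takes bacteria out of suspension, probably by adhesion, while the same plastic with a light-sensitive coating takes few in the dark. Use the bare material as background and you deny the coating credit for much of its killing.

Both controls are doing some of the treatment's work, which brings me to your plan.

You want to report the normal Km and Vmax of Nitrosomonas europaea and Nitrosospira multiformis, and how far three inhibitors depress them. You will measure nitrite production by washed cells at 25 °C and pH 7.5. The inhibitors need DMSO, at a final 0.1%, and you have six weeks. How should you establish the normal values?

The convenient choice would be the solvent controls, but they could be your nature film, already partly affected. You would then understate both normal activity and the treated cells' total departure from it. The plastic is a looser match, because its background disappears on coating, whereas your solvent stays in the treated vials. You therefore need to keep the solvent control as well as adding another.

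DMSO at 0.1% can lower both parameters by a tenth to a third with no sign in growth. N. multiformis appears more sensitive, so your species comparison could be distorted too. The cause is unknown and other labs' experience is mixed, so check both organisms. Split four cultures of each between solvent-free and solvent-only medium, and run full curves side by side. Compare inhibitors with the solvent-only curves, holding DMSO equal across doses, and report the solvent-free values as normal, with any solvent shift stated separately.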